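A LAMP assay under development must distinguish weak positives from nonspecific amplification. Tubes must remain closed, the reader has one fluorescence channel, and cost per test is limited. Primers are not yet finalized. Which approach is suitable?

I'd use a sequence-specific strand-displacement probe in place of an intercalating dye. An OSD (one-step strand displacement) probe is a good choice: a fluorophore-labelled strand binds a loop of the true amplicon and sheds a shorter quencher strand. It needs one channel, works in closed tubes and largely ignores primer artefacts. The labelled oligos cost something up front but typically only cents per test at scale.

Since the primers are still open, screen four to six sets with a cheap dye first, reserving one loop for the probe. For the best set, also try a few FIP/BIP pairs with F1c and B1c both trimmed from their 5' ends to between 12 and 17 bases. These can run cleaner or faster at 65°C, though not in every set. Choose the widest time gap between weak positives and blanks, because hidden background still consumes reagents. Give the probe a toehold of about 10 bases and a blocked 3' end, anneal it with a two- to fivefold excess of quencher strand, and start at 100 to 200 nM.

The alternatives suit different circumstances:

- QUASR is simpler if an endpoint answer is enough. Label a loop or inner primer, add a short complementary quencher at about 1.5-fold excess and read after cooling to room temperature. It is bright, though artefacts incorporating that primer can still signal.
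- An assimilating probe gives real-time results while retaining both loop primers, which helps if giving one up slows the assay too much. It shares QUASR's dependence on a well-behaved labelled primer.
- Dye with a melt curve is cheapest if the reader can ramp temperature, provided true and false products melt distinctly. A time cutoff alone is unreliable because weak positives and background both arrive late.

Validate with at least 20 replicates near the detection limit and around 60 negatives in real matrix, using a threshold fixed beforehand. None of these methods distinguishes target from carried-over amplicon, so include dUTP and thermolabile UDG from the start if the budget allows.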